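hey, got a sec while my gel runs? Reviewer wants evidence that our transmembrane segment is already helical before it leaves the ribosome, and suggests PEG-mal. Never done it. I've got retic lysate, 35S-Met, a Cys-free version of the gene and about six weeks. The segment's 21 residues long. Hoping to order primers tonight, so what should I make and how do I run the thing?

Put one cysteine about four residues N-terminal to the segment. A helix keeps it buried until the chain is up to 11 residues longer. Order mutagenesis primers, a T7/Kozak forward primer and stopless reverse primers ending 20, 24, 27, 30, 33, 36, 40, 45 and 65 codons past the cysteine. Make matching controls with the segment replaced by a known extended stretch or broken with prolines.

Translate the transcripts with 35S-Met, pellet through sucrose to remove thiols, and resuspend at pH 7.2 with 5 mM magnesium. Label with fresh 1 mM 5 kDa PEG-mal on ice, checking for completion at two and four hours. Quench with DTT, treat with RNase and run gels. Include SDS-denatured samples to confirm the cysteine can react.

Plot fraction shifted against length, normalised to each construct's own plateau at long lengths. Even exposed cysteines can label differently between constructs, so low labelling alone doesn't show burial. Reaching half the plateau at a longer length than the control shows compaction consistent with a helix.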